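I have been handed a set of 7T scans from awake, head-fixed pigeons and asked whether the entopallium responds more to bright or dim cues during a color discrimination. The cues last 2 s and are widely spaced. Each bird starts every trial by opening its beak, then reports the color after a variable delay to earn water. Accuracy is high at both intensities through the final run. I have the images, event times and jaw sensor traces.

My first question is whether these birds saw the cues. Pigeons that are used to the scanner tend to nod off when lights have no consequence for them, and averaging in closed-eye trials would probably dilute the signal. For that kind of experiment, I would seek approval to withhold water overnight and pair every light with a small drink.

But these birds request each trial and then get the color right, even late in the session. They could not do that asleep. I have no reason to change the procedure or screen for drowsiness, and a standard event-related analysis will do.

I will mask the eyes, correct motion, and define the entopallium from the first run with both intensities pooled. For the remaining runs, I will model bright cues, dim cues, jaw movements and water delivery, each convolved with a pigeon hemodynamic response, alongside drift and motion terms. After my usual check that the regressors are distinguishable, I will calculate bright minus dim for each bird and summarize that contrast across birds.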